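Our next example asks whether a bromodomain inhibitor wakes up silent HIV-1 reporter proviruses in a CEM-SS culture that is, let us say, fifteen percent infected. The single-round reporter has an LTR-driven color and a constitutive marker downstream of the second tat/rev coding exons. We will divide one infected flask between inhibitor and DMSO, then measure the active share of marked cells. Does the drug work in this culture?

A direct comparison will tell you. Artificial silence can arise when a marker sits between the tat/rev exons and depletes Tat and Rev. Findings vary by lab, so you check such a construct's RNA against its parent's and relocate the marker if it is much lower. Ours already lies downstream. Heavier inocula can also shrink the latent fraction, which matters when cultures are infected separately. Both of our arms come from one flask, so they start with identical infection. Use that single inoculum, and report the active share with inhibitor minus the share with DMSO.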